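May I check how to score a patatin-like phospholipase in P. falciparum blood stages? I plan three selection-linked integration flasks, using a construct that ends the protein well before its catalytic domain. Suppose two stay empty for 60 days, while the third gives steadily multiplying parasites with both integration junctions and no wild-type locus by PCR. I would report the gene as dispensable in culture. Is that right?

Yes. This technique misleads when no integrants are recovered and their absence is taken to show essentiality, since dispensable genes can fail repeatedly too. Your conclusion would rest on living parasites whose protein ends before its catalytic domain and which retain no wild-type locus. That demonstrates dispensability, whatever kept the other two flasks empty, and you need no conditional knockout. Freeze stocks, present the PCR results with the growth record, and report the gene as dispensable for asexual growth under your conditions.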